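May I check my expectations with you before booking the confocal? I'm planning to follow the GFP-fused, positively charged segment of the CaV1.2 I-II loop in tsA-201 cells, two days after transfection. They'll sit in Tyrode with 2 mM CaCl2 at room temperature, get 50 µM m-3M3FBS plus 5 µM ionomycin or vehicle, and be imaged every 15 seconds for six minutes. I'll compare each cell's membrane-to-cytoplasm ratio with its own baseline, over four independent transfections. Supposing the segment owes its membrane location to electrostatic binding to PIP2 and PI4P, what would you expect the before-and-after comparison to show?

Let's see, a polybasic segment held electrostatically is continually hopping on and off the inner leaflet, so its distribution should follow the lipid charge quite quickly. The m-3M3FBS is there to activate phospholipase C, and ionomycin with 2 mM calcium outside will drive that enzyme hard. PIP2 gets cleaved, leaving neutral diacylglycerol in the membrane.

Would enough PI4P remain to hold the segment? That could happen if you removed PIP2 selectively, but strong, sustained PLC activation drains PI4P too, through both hydrolysis and conversion to PIP2. And although m-3M3FBS alone can be sluggish, 5 µM ionomycin should bring depletion well within six minutes, even at room temperature.

So I'd expect the bright rim to fade while the cytoplasm brightens, with each cell's ratio dropping from its baseline towards that of a soluble protein, around one or a little below depending on how you draw the regions. As a rough estimate, it should start within the first minute or two and level off over the next few, which 15-second frames will resolve nicely. I wouldn't expect recovery while the drugs are present. Vehicle cells should keep their rim and a nearly flat ratio, since modest bleaching dims both pools together.

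Onset will vary between cells, but all four transfections should show a clear paired decrease as the segment moves into the cytoplasm. Go ahead and book the confocal.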